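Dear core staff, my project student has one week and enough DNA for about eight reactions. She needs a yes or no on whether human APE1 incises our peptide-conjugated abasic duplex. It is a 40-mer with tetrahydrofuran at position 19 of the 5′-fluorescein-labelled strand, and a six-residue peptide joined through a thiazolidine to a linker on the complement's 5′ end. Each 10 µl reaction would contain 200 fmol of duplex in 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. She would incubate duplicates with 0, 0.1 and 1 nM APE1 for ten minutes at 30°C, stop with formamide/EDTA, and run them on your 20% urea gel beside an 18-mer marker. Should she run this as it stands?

We start with 200 fmol in 10 µl, which is 20 nM duplex and easily visible with fluorescein on a typical gel scanner. Before any enzyme arrives, could we lose the peptide and unknowingly test plain DNA? Thiazolidine formation is reversible, and a denaturing gel reporting only the other strand would not show the loss. However, opening is favoured by acid or aldehyde-trapping reagents, and we have ten minutes at pH 7.5 and 30°C. There is no disulfide in the linkage for DTT to reduce, so substantial loss is unlikely. A 40-mer should also stay annealed in this salt and magnesium.

Could the labelled strand break by itself? A natural abasic site can undergo elimination, especially near peptide amines or on heating, but tetrahydrofuran lacks the aldehyde that this requires. Any fragment already in the stock will show in our zero-enzyme lanes.

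When we add APE1, it could stick to the tube at these low concentrations, but the BSA guards against that. The peptide lies opposite position 40, about 21 base pairs from the lesion, so obstruction is unlikely. Complete cleavage needs 20 turnovers at 1 nM and 200 at 0.1 nM. Assuming a typical rate of around one per second, we have ample time, and running to completion does no harm to a yes or no answer.

Incision just 5′ of the lesion gives a labelled 18-mer. APE1 could then trim its 3′ end, but that exonuclease activity is much weaker, and a faint shorter band would not change our reading. EDTA stops the reaction, and formamide separates the strands, so the peptide leaves with the unlabelled complement and cannot shift our product. The dye may offset the band slightly from an unlabelled marker, but we could hardly confuse it with the 40-mer. Only a blank result would be ambiguous, and using six reactions leaves two to investigate that if it happens.

Yes, she should run it as it stands. I am confident that the design is sound, and I expect clear enzyme-dependent incision, probably near complete at 1 nM.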